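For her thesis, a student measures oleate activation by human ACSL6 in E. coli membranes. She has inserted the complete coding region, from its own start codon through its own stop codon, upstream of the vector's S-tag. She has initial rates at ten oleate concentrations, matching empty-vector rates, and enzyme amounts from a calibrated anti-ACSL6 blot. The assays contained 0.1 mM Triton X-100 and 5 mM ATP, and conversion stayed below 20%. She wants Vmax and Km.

**1. When can a tag make ACSL kinetics misleading?**

The concern arises when a tag is translated onto the C-terminus. ACSL6 can then remain measurably active yet be about tenfold slower per enzyme than with an N-terminal tag. The effect is not consistent across laboratories, so anyone using such a fusion should check it against untagged enzyme.

**2. Does that concern apply to her protein?**

It does not. Her insert retains its stop codon, so translation ends before the S-tag is reached. The protein has its native C-terminus and is already the untagged reference. She has no reason to reclone it or adjust her rates upward.

**3. How should she obtain the constants?**

She should follow the ordinary analysis. At each concentration, she calculates v = (sample rate − empty-vector rate) / ACSL6 amount, including both monomer and dimer bands in that amount. She then fits v = Vmax × [S] / (Km + [S]) and reports the parameters with their uncertainties and her assay conditions.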